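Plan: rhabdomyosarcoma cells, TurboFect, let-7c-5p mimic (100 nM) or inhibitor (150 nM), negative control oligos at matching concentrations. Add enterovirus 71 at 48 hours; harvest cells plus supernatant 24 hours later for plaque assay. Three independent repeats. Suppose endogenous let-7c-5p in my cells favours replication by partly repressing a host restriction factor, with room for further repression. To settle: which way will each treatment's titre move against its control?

The mimic should raise the titre against its control, and the inhibitor should lower it against its control. Extra let-7c-5p pushes the restriction factor down further, while blocking the endogenous microRNA lets the factor recover. Forty-eight hours is enough for most target proteins to shift before infection.

Could the oligo load itself affect yield through stress or antiviral signalling? It might, but each control carries the same concentration and transfection reagent as its treatment, so that shift is shared within each pair. Reversing either direction would take a strong sequence-specific side effect, which nothing here suggests. I'll express each titre as a fold change over its own matched control.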